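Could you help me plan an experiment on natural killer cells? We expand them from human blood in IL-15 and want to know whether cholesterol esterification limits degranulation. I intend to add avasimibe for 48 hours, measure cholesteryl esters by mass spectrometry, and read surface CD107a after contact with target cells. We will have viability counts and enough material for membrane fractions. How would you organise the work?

A quick comparison with vehicle could credit SOAT with a change that belongs to sphingolipids. In activated human CD4+ T cells, non-toxic avasimibe also suppresses glucosylceramide synthase (GCS), cutting plasma membrane hexosylceramide and raising ceramide. Your cells and exposure differ, so start with a lipid pilot.

At your intended dose and 48 hours, measure both lipids in plasma membrane fractions, together with cellular esters. Express hexosylceramide/ceramide as a fraction of the same donor's vehicle ratio, so that uneven membrane recovery drops out. Then examine the lipids one at a time.

A hexosylceramide decrease means you need GCS controls, even with no extra ceramide. An isolated ceramide increase means you should test SOAT genetically and assay GCS before looking elsewhere, as galactosylceramide in the hexosylceramide signal can cover a glucosylceramide loss. If neither lipid nor GCS activity changes, this confound is unlikely and you can proceed with your original design.

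For the activity assay, combine 40 µg of lysate protein with 10 µM NBD-C6-ceramide and 2 mM UDP-glucose in 50 mM HEPES (pH 7.4), 25 mM KCl and 5 mM MnCl2. After 30 minutes at 37 °C, extract the lipids and separate them by thin-layer chromatography in chloroform/methanol/water (65:25:4). Quantify the fluorescent glucosylceramide band against vehicle and D-PDMP controls.

If the pilot points to GCS suppression, run the CD107a assay with vehicle, avasimibe, pactimibe and eliglustat in parallel, measuring both sphingolipids again. Adjust pactimibe to lower esters as far as avasimibe without harming the cells. A GCS knockout can replace eliglustat, but PDMP cannot, given its effects on ceramide kinase and lysosomal cholesterol in some cell lines.

Build your follow-up around SOAT if pactimibe alone reproduces the degranulation change with sphingolipids unaltered, around GCS if eliglustat alone does, and around both enzymes if each does.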